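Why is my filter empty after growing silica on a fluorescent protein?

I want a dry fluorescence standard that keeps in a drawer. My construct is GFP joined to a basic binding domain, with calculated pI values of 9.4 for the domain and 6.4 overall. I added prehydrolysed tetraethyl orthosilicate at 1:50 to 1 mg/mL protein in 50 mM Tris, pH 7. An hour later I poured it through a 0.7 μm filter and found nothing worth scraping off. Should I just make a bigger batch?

Silica is negatively charged near neutral pH, and a protein with an overall pI of 6.4 has no net positive charge to attract it. That is probably your problem. A basic domain cannot be trusted to compensate, and the particles can stay small enough to run through the filter however big the batch is.

Exchange the construct into 50 mM glycine at pH 7.4, leaving out Tris and additives. This can take capture from almost nothing to almost complete. Watch the pH, since glycine hardly buffers there.

The approach has little testing behind it, so check it at 1 mL alongside plain Tris and Tris with 20 mM calcium chloride, each with a protein-free blank. Keep your present protein concentration and silica dose. After an hour, spin at 14,500 × g, wash with water and assay both liquids. The captured fraction is 1 − (protein mass in those liquids)/(protein mass added). Scale up whichever scores highest.

Avoid rescuing the Tris reaction with magnesium. You may get more precipitate while most of your GFP remains uncaptured.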